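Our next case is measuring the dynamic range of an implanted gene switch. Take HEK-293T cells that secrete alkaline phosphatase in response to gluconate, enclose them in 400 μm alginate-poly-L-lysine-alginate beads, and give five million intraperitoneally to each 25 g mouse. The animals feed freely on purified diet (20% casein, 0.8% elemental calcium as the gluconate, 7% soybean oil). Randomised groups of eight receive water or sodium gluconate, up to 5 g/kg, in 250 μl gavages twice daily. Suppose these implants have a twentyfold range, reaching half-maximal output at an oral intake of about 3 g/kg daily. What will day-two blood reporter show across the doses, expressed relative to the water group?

Expressing output relative to the water group reveals the dynamic range only if that group's switch is nearly off, so background gluconate intake matters. The traces naturally present in food would be negligible beside a half-maximal intake of 3 g/kg daily. This diet, however, supplies its calcium as gluconate.

Each 40 g of calcium brings about 390 g of gluconate, so 0.8% calcium makes the diet about 7.8% gluconate. A 25 g mouse eating roughly 3.5 g daily consumes about 270 mg, or 11 g/kg. That is over three times the half-maximal intake, and more than the roughly 9 g/kg of gluconate supplied daily by the highest gavage dose.

Assuming a simple saturating response from 1 to 20 units, the water group already sits at 1 + 19 × 11/14, or about 16 units. The highest dose brings total intake to about 20 g/kg and output to about 17.5 units. Gavage produces sharper peaks than feeding, but even full saturation would give only 20/16, or 1.25-fold. If dietary gluconate were only half as effective, the highest dose would still yield only about 1.3-fold.

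Day-two blood reporter will therefore be high in every group and nearly flat across doses, rising from 1.0 to roughly 1.1 times the water value, probably within animal variation. To measure the true range, replace the calcium gluconate with calcium carbonate at the same elemental calcium level, starting several days before implantation.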